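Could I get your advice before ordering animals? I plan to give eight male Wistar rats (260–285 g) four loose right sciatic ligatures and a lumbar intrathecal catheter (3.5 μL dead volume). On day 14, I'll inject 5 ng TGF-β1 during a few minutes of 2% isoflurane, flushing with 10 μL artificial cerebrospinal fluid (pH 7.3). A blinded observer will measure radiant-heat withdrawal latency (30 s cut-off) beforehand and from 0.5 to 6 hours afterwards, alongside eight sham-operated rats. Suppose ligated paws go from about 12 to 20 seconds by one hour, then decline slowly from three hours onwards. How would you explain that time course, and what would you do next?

My first thought is whether the isoflurane could lengthen the latencies, but a few minutes' exposure should largely wash out before your first reading. It wouldn't produce an effect that peaks at an hour and holds until three. Your flush is nearly three times the dead volume, so the dose should reach the spinal fluid, and 20 seconds is comfortably below the cut-off.

An onset within an hour seems early for a major reversal of glial activation. It fits better with receptor signalling that quickly reduces excitability or transmitter release in the dorsal horn or sensory ganglia. The slow decline would follow as the protein is cleared and signalling subsides, though timing alone can't establish the mechanism.

So I'd read this as a transient spinal antihyperalgesic effect of TGF-β1. Order enough rats for a randomised, ligated vehicle group, which lets you measure the effect against injection and repeated testing. Use the shams and opposite paws to see whether normal sensation changes, then run a dose series and test blockade with a TGF-β type I receptor inhibitor.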